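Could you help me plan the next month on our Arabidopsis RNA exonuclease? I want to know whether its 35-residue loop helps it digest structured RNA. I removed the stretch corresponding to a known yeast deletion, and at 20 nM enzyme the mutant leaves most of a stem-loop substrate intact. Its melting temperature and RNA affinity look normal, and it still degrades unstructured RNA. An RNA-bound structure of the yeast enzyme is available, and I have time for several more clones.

Make a new deletion confined to the disordered, variable interior, leaving every RNA contact at the edges in place. To choose it, project your current endpoints onto the yeast structure and mark nearby residues that touch RNA, watching for conserved arginines and lysines. Your borrowed cut may have taken one, and that alone could produce the defect. Normal melting, affinity and digestion of easy RNA are all compatible with a missing positioning contact.

In the same cloning round, return only the suspect residue to your existing mutant. With no obvious suspect, pull each endpoint inward separately. Also change each suspect to alanine in the complete protein.

Assay everything, including wild type, on the stem-loop from 0.2 to 200 nM enzyme, and compare concentrations giving equal digestion.

If the interior deletion and add-back are active but the alanine mutant struggles, the hinge is responsible. If folded deletions sparing both hinges still struggle, the body probably matters, so mutate its conserved residues together. Either outcome is plausible, and your conclusion will cover only the activity tested.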